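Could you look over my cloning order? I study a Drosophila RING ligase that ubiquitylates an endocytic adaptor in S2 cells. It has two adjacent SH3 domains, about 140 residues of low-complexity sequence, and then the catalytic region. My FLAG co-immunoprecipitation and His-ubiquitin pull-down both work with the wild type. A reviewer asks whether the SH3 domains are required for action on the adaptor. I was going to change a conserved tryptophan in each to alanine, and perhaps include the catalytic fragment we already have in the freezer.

Order a construct that lacks both SH3 domains and retains all 140 low-complexity residues. That is the one most likely to answer the reviewer.

Your two proposed constructs could both fail even if the SH3 domains are unnecessary. The tryptophan mutant carries two potentially damaged domains, which may interfere with the remaining protein. The freezer fragment lacks the linker, which may itself help to bind the adaptor. Two blank lanes would seem to confirm each other while having unrelated causes.

1. Locate the outer edges of the SH3 pair using the annotation and a structure prediction. Delete only that segment, and keep the tag where it is. If the pair looks structurally integral, use validated surface substitutions instead.

2. Express the deletion, wild type, an inactive RING mutant and empty vector in parallel. Match ligase levels on input blots. S2 cells have ligases of their own, so you need both negative controls.

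3. Score binding by FLAG co-immunoprecipitation. In separate samples, recover His-ubiquitin conjugates and blot for the adaptor.

4. If the deletion binds and modifies the adaptor, report that the domains are dispensable in this assay. If it fails, shift the junction and test self-ubiquitylation or folding before writing "required".

5. Use your catalytic fragment and an SH3-only fragment for further mapping. Binding by the SH3 pair would show that it is sufficient for binding, which leaves necessity open.

6. Then probe ligand recognition by changing exposed groove residues. A dead point mutant does not overrule an active deletion. Test the adaptor's candidate docking motif separately, since another region might recognize it, and try an SH3-free relative if one exists.

Point mutants do not always mislead, and the support for this concern comes from a small amount of qualitative overexpression work. You can check your own case by putting the double mutant on the same gel. In your reply, leave open what happens at endogenous levels and with other substrates.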